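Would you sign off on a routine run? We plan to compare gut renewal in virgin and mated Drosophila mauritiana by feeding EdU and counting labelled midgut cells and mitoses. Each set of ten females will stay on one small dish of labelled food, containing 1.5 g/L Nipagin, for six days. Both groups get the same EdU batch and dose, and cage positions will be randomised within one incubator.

Incubator gradients are the familiar objection, but randomising the cages answers it. My hesitation is that the same dish won't stay the same under different tenants. When a treatment affects how the surroundings age, the reference group can receive an exposure that nobody intended.

Your mated females will seed their dishes with larvae. Without them, melanogaster virgins can end up feeding on microbial slime, probably because the surface goes undisturbed, and their gut renewal increases. I suspect that your dishes could behave like those vials, making mating look ineffective.

I'd sign after a six-day rehearsal with virgins in these cages, on this food, checked daily for a slick or sticky film. If the dishes stay clean and mitoses are scarce, go ahead. If film grows, raise Nipagin to about 3 g/L in both groups, keep the solvent equal, and replace all dishes every day or two, even though that costs more EdU. Confirm that mauritiana survives and lays normally at this dose, and that the film is gone, before believing any result that shows no difference.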